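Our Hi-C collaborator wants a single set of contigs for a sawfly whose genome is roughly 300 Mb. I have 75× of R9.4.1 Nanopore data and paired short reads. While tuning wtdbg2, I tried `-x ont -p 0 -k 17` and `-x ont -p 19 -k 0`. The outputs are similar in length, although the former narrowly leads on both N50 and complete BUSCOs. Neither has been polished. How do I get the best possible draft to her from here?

Start by comparing which genes are complete in the two BUSCO full tables, produced with identical settings. Your runs used ordinary and homopolymer-compressed seeds, which probably detect different read overlaps. The runner-up may therefore hold genes and joins that you would lose by sending only the leader.

Divide the number of genes complete only in the runner-up by the number searched. That is a rough ceiling on the completeness you could gain. Also align the drafts and look for contigs that cross the leader's breaks. If you find neither genes nor joins, continue with the leader.

Otherwise, combine them in quickmerge, giving the leader as query and starting with `-ml 10000` and `-l` close to the runner-up's N50. Score all three before polishing any of them. Support for this approach comes from one genome, so require better completeness and contiguity on your own data, with a plausible size and little added duplication. False joins also raise N50.

Polish your choice with Racon and Pilon, purge any haplotigs, and check it against short-read k-mers before sending it.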